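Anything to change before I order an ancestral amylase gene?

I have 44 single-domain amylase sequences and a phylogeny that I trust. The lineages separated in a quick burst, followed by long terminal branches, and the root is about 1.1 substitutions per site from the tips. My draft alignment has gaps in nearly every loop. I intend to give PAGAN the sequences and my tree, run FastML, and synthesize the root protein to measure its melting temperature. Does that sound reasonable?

I would change the alignment step. With deep, gappy, star-like families, giving PAGAN the correct guide tree can improve most ancestors while making those near the root considerably worse. Clustal Omega shares this behavior, and the reason is unknown.

Make your main alignment with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover the deepest ancestors better than phylogeny-aware programs do. Make another with PRANK and do give it your tree, because PRANK benefits at all depths. If you have to keep PAGAN, let it build its own guide.

Run FastML on each untrimmed alignment with your trusted tree, choosing marginal reconstruction and likelihood-based indel inference. Treat positions where the roots differ as uncertain. Before ordering, be suspicious of a root much longer than the other candidate or your living amylases. Splitting homologous residues into separate columns seems to do more harm than merging unrelated ones, probably because the surplus columns become false ancestral residues.

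This advice rests on limited simulations. For a close call, simulate sequences on your tree and see which pipeline best recovers the known root.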